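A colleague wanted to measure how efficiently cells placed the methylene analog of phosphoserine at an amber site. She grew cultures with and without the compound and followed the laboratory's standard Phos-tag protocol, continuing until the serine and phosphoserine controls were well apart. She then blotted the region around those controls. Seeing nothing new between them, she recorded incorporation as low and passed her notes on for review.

Repeat the gel with a shorter run, and transfer all of the resolving gel. Looking between the controls makes sense from the phosphonate's higher second pKa, but analog-bearing protein can lag far behind both. By the time the controls separate, its band may be diffuse. Here it may also have been trimmed away, so the blot does not establish low incorporation.

Add an analog standard of the same protein, made in E. coli, and begin with an 8% Phos-tag gel at 25 mA for about 100–120 minutes. Settle on the briefest run that leaves this standard sharp and clear of the others. It is fine for the serine and phosphoserine controls to overlap.

Quantify the high band that lines up with the standard and depends on adding the compound. Divide its intensity by the sum of the high and low bands. Check that ordinary SDS-PAGE merges them, and verify the residue by tandem mass spectrometry. This behavior has little documentation across proteins and gel chemistries, so assign positions from the standards.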